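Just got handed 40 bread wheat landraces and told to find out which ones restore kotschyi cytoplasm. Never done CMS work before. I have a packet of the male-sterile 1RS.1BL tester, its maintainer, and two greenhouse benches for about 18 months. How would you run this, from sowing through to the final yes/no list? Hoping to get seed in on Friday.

Cross each landrace onto the sterile tester, score bagged F1 seed set, and backcross any that fail. Friday is fine.

1. Sow landraces, tester and maintainer three times, ten days apart, totalling about 60 testers. Vernalize winter or unknown types for eight weeks at 4°C.
2. Bag tester ears before flowering and pollinate two per landrace when florets gape. Leave some unpollinated to confirm sterility, and cross others with maintainer for fresh seed.
3. Grow six plants per F1, vernalizing as needed, alongside the tester, maintainer and tester × Chinese Spring as a restored control.
4. Bag three ears each before flowering, then count grains per spikelet.
5. Call set near the control's (about two per spikelet) yes. Pollinate spare ears of poorly shedding F1s with maintainer, because a sterile F1 can hide a working restorer.
6. Score backcross plants that carry 1BS by marker (about half) beside the same controls. Call recovery yes, intermediate set partial, and continued sterility a provisional no, pending further backcrosses and a second tester.

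Allow the full 18 months, which is tight for winter types, and save F1 seed to retest borderline cases.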